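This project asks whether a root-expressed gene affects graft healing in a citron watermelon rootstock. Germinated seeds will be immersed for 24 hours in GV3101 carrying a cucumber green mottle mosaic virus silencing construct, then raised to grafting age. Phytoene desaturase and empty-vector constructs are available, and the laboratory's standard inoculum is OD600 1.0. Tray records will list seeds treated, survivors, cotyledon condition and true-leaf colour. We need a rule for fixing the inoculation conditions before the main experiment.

Bacterial density will be settled first. The standard value comes from leaf infiltration, and with lengthy seed immersion it can reduce the number of silenced plants severalfold. A poor result at 1.0 will therefore not be read as a need for more forceful delivery.

Independent replicate batches will receive the phytoene desaturase construct at OD600 0.2, 0.4, 0.6, 0.8 or 1.0. Immersion time will be constant, and no vacuum, surfactant, wounding or antioxidant will be used. Our provisional choice is 0.4, although its optimality in watermelon is unestablished.

The primary outcome will be the number of living, graftable seedlings with bleached true leaves divided by the number of seeds treated. Survival will also be reported separately. We will plot batch values against density without fitting a straight line, since we expect a peak, and carry forward the density with the highest mean.

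Empty-vector batches at every level will reveal pallor caused by inoculation itself. Depth of target knockdown will be assessed separately, by RT-qPCR on roots collected at grafting age.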